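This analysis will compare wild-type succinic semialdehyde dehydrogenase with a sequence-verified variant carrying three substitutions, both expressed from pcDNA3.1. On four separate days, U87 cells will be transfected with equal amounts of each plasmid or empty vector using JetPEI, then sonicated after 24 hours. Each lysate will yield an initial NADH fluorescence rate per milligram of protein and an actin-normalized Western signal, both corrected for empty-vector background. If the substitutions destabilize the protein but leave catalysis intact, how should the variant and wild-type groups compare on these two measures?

The initial rate per milligram reflects the amount of functional enzyme multiplied by its turnover rate, whereas the Western signal reflects the amount of enzyme protein. A destabilized variant made at the normal rate but cleared faster will accumulate to a lower level. If the surviving molecules work normally, both measurements fall by the same factor.

One possible complication is that unfolded variant could persist or lose activity after lysis, contributing to the blot without contributing to the rate. To imitate a substantial catalytic defect, a large share of the detected protein, around half for a twofold discrepancy, would have to be inactive. Cells generally degrade misfolded protein, and promptly assayed, chilled lysates give little opportunity for further decay, so this is not the leading expectation.

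Endogenous enzyme and other NADH-producing reactions could also obscure the difference. However, expression from pcDNA3.1 should substantially exceed that background, and the empty-vector correction removes the shared contribution. It would become limiting only if the variant were almost absent, making its activity-to-protein ratio imprecise.

The variant should therefore show both a lower NADH production rate per milligram and a lower actin-normalized Western signal, in roughly equal proportion. For illustration, 40% of wild-type protein should give about 40% of wild-type activity. Activity divided by Western signal, compared within each transfection day, should be about the same for variant and wild type.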